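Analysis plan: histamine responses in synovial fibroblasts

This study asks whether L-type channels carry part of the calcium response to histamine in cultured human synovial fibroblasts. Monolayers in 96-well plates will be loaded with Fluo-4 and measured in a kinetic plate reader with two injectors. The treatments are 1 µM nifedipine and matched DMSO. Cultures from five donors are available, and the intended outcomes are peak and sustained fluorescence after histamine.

Reading will begin before nifedipine is injected and continue through its entire incubation. The drug can increase cytosolic Ca²⁺ in some non-excitable cells, and pretreating plates on the bench would hide this. An elevated baseline or depleted stores could then imitate inhibition, while a continuing climb could conceal it. Support for this effect in fibroblasts is thin, so we will measure its size and duration in our cultures.

The work will proceed in this order.

1. We will look for functional channels by exchanging the buffer in separate wells for one containing 50 mM KCl, with NaCl reduced equally. Histamine will follow to confirm responsiveness. If only histamine produces a signal, we will report L-type involvement as unlikely and go to step 6.

2. Fresh wells will be read for two minutes without drug, then for ten minutes after injection of light-protected nifedipine or DMSO.

3. We will calculate ΔF/F₀ = (F − F₀)/F₀, where F is background-corrected fluorescence and F₀ is its mean before the first injection. Any rise beyond baseline noise and the DMSO injection response will count, even if it fades. Cell-free wells will reveal optical artefacts.

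4. If nifedipine produces a rise, its effect on histamine responses will not be taken as evidence about L-type channels. We will not subtract drug-only curves, since arithmetic cannot reverse altered signalling. A structurally unrelated blocker, such as diltiazem, will go through steps 2 and 3 instead.

5. Where a blocker leaves the trace flat, histamine will be injected in its presence. Peak and plateau will be compared with vehicle on the same plate, with wells averaged within each donor. We will conclude that L-type channels contribute only if that blocker reduces both potassium-evoked entry and the histamine response.

6. Otherwise, we will use Ca²⁺ removal and add-back to examine store-operated and TRP pathways.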